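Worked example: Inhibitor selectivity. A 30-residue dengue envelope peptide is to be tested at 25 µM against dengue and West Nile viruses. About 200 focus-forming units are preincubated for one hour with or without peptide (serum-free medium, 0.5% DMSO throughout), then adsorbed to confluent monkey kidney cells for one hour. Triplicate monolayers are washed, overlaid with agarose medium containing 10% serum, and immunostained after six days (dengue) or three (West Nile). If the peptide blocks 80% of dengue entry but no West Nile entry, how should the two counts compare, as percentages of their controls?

Consider what the cells go through. During the first hour they are still in their own medium while virus and peptide meet in a tube. The virions may lose some infectivity without serum, but so do those in the matching control. The cells then spend one hour in serum-free medium with 0.5% DMSO, with or without peptide, while virus binds and begins to enter. After that, free peptide and virus are washed away, and the cells are back in 10% serum under agarose.

Could that hour injure them enough to mimic inhibition? Confluent monkey kidney cells readily tolerate this much DMSO for so short a time, and the controls receive it too. An envelope peptide at 25 µM could disturb membranes, but to remove most dengue foci it would have to destroy or disable much of the monolayer. The West Nile wells contain the same cells given the same exposure, so damage on that scale should reduce their count as well and be visible at staining.

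The dengue cells also wait three days longer, which might allow blocked virus to catch up. However, virions that were kept out have mostly been washed off, and any left behind lose infectivity in the warm. A cell that was infected passes virus to its neighbours with essentially no peptide present, and the agarose keeps that spread local. The extra days let the slower dengue foci become countable, with each still representing one initial infection.

You should therefore expect dengue at about 20% of its control and West Nile at about 100% of its control. If each control well yields 200 foci, that is about 40 dengue foci against 200 West Nile foci.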